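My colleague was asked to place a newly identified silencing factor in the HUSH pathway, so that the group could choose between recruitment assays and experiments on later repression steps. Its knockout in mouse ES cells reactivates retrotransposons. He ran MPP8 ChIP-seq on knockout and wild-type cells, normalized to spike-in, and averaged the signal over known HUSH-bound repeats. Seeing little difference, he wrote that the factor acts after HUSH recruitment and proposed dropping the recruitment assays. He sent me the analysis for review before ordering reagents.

The recruitment assays should stay until he has measured TASOR in both genotypes. His pathway placement assumes that steady MPP8 means steady HUSH. However, MPP8 also occupies TRIM28-bound LTR elements without HUSH, including elements that are real HUSH targets. Gains there could offset losses at LINE-1s, producing a flat average despite widespread departure of the complex.

I recommend tagging endogenous TASOR, the defining subunit, and profiling it beside MPP8 and TRIM28. He should identify wild-type peaks with both subunits, stratify them by TRIM28 binding, repeat family and H3K9me3, and compute each subunit's normalized log2(knockout/wild type) within each stratum. MPP8-only peaks should be kept as a control, because gains at the TRIM28-bound ones would indicate activity outside HUSH.

If TASOR holds steady on reactivated elements, a later step becomes plausible. If it declines, HUSH is being lost whatever MPP8 does, and unchanged subunit levels and co-immunoprecipitation would then favor a targeting defect. His present data cannot distinguish these outcomes at TRIM28-bound sites, so the reagent order should wait.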